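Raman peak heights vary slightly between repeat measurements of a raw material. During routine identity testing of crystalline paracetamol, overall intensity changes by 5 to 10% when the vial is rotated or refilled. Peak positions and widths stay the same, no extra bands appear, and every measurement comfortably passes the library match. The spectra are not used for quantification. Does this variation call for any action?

No action is needed. A 5 to 10% change in overall intensity is normal for a crystalline powder, because rotating or refilling the vial changes the packing, the crystals in the laser spot and the position of the focus relative to the glass.

Identity rests on band positions and the overall spectral pattern, and the usual library matching algorithms are insensitive to a uniform change in intensity. Stable positions and widths, no extra bands and a comfortable match are exactly what a sound identity test should give.

Carry on with the current method and routine instrument checks. If the question comes up among operators, a sentence in the procedure saying that absolute intensity varies with sample presentation and is not an acceptance criterion should settle it.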